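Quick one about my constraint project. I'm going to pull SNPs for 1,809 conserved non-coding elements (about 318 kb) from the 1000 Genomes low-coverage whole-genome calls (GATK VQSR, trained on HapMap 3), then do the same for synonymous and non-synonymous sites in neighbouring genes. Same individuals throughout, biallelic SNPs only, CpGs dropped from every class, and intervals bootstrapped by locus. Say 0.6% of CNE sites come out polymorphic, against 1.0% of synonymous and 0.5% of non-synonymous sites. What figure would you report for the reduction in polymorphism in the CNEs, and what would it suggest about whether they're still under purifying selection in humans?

I get about 1,900 polymorphic sites from 0.6% of 318 kb, against about 3,200 at the synonymous rate. Any artefact therefore has to explain nearly 1,300 missing SNPs.

My first thought is whether a filter trained on HapMap could pass coding variants more readily than non-coding ones. But VQSR learns from features such as mapping quality, depth and strand bias, without using coding status, and most HapMap sites are non-coding anyway. CNEs are also largely unique, readily mapped sequence. Sensitivity there would have to be only 60% of that in neighbouring exons to erase the difference, which I find implausible with the same individuals and whole-genome calls throughout. Low coverage does miss rare alleles, and this can somewhat enlarge the deficit in a constrained class, but that happens because selection has made its alleles rarer.

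Next I wonder whether synonymous sites are a fair baseline. Dropping CpGs removes the largest mutation-rate difference, and using neighbouring genes roughly matches regional mutation and linked selection. Remaining differences in base composition could move the estimate, but are unlikely to lower mutation by 40%. Any constraint on synonymous sites would make the estimate conservative. I am taking the coding denominators to be properly counted synonymous and non-synonymous sites.

I would report about 40% fewer polymorphic sites in CNEs than at synonymous sites, from 1 − 0.6/1.0, with your locus-bootstrap interval, alongside 50% fewer at non-synonymous sites. That supports continuing purifying selection on CNEs in humans, with an effect on polymorphism approaching that at amino-acid-changing sites. The figure applies to non-CpG SNP density in this sample, and calling 40% different from 50% would depend on the interval for that contrast.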